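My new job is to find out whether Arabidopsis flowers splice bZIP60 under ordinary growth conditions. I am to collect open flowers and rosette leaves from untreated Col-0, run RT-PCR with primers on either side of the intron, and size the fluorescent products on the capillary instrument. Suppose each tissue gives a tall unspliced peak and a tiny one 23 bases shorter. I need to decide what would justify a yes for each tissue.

That tiny peak won't be enough, because it turns up even with genomic DNA, which has never been spliced. I need to know how large it is in my own run. I'll amplify several fresh genomic DNA reactions, matched to my samples for unspliced template, and a water blank, then run them all with the tissues. A peak in the blank means cleaning up and starting over. Otherwise, a tissue gets a yes only if it exceeds the genomic mean by three standard deviations. Anything lower goes down as "not detected above background."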